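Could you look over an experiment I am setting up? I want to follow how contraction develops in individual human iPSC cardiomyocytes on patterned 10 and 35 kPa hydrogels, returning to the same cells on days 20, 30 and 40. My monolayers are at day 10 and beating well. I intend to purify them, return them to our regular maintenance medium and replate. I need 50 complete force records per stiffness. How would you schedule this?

Single cardiomyocytes given glucose after purification look stronger at day 20, yet tend to lose force and die earlier than those left in lactate, most noticeably on stiff gels. I would therefore drop your return to maintenance medium.

On day 12, start four days of selection in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Then stay with that mixture, feeding every other day until day 40. Replate in it on day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement, and withdraw both after 24 hours.

Expect to lose about two thirds on 10 kPa, so mark roughly 150 positions there. You will need more on 35 kPa, and a pilot should tell you how many. Pace at 1 Hz at each visit, watching for cells on stiff gels that outrun it. Present geometric means of each cell's force relative to day 20, together with retention.

Labs disagree about the benefit, so include a glucose arm in that pilot, at both stiffnesses, and judge it at day 40.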